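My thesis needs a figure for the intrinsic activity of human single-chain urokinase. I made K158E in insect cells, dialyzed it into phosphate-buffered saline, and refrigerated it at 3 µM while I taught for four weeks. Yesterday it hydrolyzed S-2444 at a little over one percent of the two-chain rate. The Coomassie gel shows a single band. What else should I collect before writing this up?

You need measurements from a new preparation. K158E blocks plasmin, but urokinase itself seems able to cut after Glu158 in the cold. One percent of activated enzyme could explain your signal and escape notice on that gel.

Measure the new batch on the day dialysis ends, and put the rest straight into buffer containing 10 mM benzamidine. For later sessions, do any concentrating first, then exchange one aliquot into inhibitor-free buffer by size exclusion. Assay it at once at 37 °C, using 100 nM protein and 50 µM S-2444, with a blank and a two-chain standard. Never save the eluate.

Divide the blank-corrected rate per mole by the standard's, and plot that fraction against storage time. Benzamidine has not been shown to protect for a full month, so abandon any batch that drifts upward. Keep running gels too, watching for bands near 36 and 24 kDa after reduction.

The case for self-cleavage is not yet strong. To test it, store an identically purified catalytic serine-to-alanine mutant beside K158E, both uninhibited. Cleavage of that control implicates a foreign protease.

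If fresh K158E is indistinguishable from the blank, your thesis should give an upper limit.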